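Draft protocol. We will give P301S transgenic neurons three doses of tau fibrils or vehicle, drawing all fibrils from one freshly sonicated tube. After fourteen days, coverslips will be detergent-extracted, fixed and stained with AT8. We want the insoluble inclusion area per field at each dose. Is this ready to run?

Comments. Fibril batch variation would be the usual concern, but one tube supplies every dose. The protocol also strips the sample before measuring it, which makes poorly anchored components seem absent. That misleads when the conclusion depends on those components. In seeded P301S neurons, extraction can hide widespread AT8 staining, so inclusion-negative cells cannot be presumed unaffected. Reports are mixed, and a study using them as controls should check against unseeded cultures, with an unextracted pilot.

Your endpoint, though, is insoluble aggregation itself. Removing soluble tau is what that measurement calls for, so go ahead.

1. Extract all coverslips for the same time, then fix and stain them together.
2. Image with identical settings that do not saturate inclusions.
3. Measure inclusion area blind to dose, using the vehicle coverslips as baseline.
4. Report the result as insoluble AT8-positive tau at each dose.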